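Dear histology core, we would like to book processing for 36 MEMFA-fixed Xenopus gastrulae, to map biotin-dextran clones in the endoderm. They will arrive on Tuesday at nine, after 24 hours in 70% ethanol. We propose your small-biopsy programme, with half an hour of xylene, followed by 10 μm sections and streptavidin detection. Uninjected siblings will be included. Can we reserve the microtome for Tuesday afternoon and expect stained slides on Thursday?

Background from endogenous biotin is the common concern, and your uninjected siblings will reveal it. The booking depends more on the choice of a fast programme for something tiny but very compact. Closely packed material can be slow to surrender one fluid for another, and an unfinished exchange may leave it without support when cut.

Your endoderm is the yolkiest part of the embryo. It probably retains alcohol after brief clearing, which would keep paraffin out. A Tuesday session could therefore cost you the very cells you want to map, making clones look smaller than they are.

Please book Wednesday instead. Although long xylene is normally discouraged as embrittling, yolky Xenopus stages are reported to cut better after 12–16 hours in it. The evidence is qualitative, but biotin-dextran does remain detectable. On Tuesday we will give an hour each of absolute ethanol and isopropanol, and start xylene at six in the evening. At eight on Wednesday we will begin one hour in wax at 65°C, then embed and cut. Send spares ahead so that we can check the yolk holds. With one night for streptavidin and another for colour development, plan on slides by Friday at the earliest.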